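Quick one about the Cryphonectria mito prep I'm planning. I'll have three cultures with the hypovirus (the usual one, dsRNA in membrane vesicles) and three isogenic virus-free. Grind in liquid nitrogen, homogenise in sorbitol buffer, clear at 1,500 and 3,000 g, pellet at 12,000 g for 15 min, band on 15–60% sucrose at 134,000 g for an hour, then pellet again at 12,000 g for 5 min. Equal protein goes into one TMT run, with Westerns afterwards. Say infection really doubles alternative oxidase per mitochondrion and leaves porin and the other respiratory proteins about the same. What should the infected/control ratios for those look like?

We're loading equal protein, so each ratio compares a protein's share of the two preparations. What else differs between them? Only infected cultures carry the viral vesicles, and if those came along, they would add foreign proteins and dilute every mitochondrial one.

Let's size that. To pull porin down to 0.8, vesicles would have to supply a fifth of the infected preparation's protein. They are roughly a tenth of a micrometre across and normally need ultracentrifugation to pellet. They might band near mitochondria in sucrose, but we discard most in the first 12,000 g supernatant and select against them again in the short final spin. Traces could show up by mass spectrometry, so we wouldn't call a newly appearing protein mitochondrial on that evidence, but a fifth is unlikely. Alternative oxidase itself is too small a share of the total for its doubling to dilute the rest.

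Co-isolated peptides can also compress TMT ratios towards one, usually trimming a twofold change without erasing it.

So we expect alternative oxidase at about 2, perhaps roughly 1.5 to 1.9 by TMT and nearer 2 on a Western in its linear range, with porin and the other respiratory proteins at about 1.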